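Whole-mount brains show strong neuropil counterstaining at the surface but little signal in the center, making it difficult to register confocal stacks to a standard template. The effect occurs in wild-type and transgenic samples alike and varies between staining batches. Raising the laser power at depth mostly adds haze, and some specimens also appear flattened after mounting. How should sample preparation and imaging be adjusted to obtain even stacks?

Poor antibody penetration is the likeliest cause, with refractive index mismatch and compression adding to it. To separate them, image one brain from both sides between coverslips. A center that stays dim inside a bright shell indicates poor penetration, whereas steady fading away from the objective indicates an optical problem.

Remove the tracheae and standardize fixation, for example with fresh 2% paraformaldehyde for 55 minutes at room temperature, since overfixation restricts access. Wash in PBS with 0.5% Triton X-100 and block in 5% goat serum. Incubate with rocking at 4°C for two to three days each in primary (about 1:30 for nc82) and secondary, washing thoroughly after both. If the center remains weak, extend each to four or five days with fewer brains per tube.

Mount with spacers about 0.2 mm thick under a No. 1.5 coverslip to prevent flattening. Equilibrate overnight in a glycerol-based medium and use a glycerol or silicone objective if available. If haze persists, postfix, dehydrate through ethanol, clear in xylene and mount in DPX, which suits oil objectives but requires immunolabeling of fluorescent proteins.

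Image at one Airy unit with roughly 1 µm steps, adjusting any correction collar at mid-depth. Only then add a modest power ramp, and register a few brains before processing the whole batch.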